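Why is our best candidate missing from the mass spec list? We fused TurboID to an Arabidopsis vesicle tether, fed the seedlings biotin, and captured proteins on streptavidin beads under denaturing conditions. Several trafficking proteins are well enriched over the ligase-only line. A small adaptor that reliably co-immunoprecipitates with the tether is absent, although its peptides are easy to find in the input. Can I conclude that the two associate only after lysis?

Best answer: Not yet. Capture requires biotinylation, and roughly, labeling ≈ amount near the ligase × proximity factor × ability to accept biotin. A protein that accepts biotin poorly can sit against your tether and never reach the beads. The input peptides show that the instrument can detect the adaptor, but they say nothing about whether TurboID can mark it.

Make the adaptor your bait. Confirm that the new fusion localizes correctly, then repeat the capture beside a ligase-only control. Also blot the lysate with streptavidin and an antibody against the fusion, so that you can compare self-labeling with expression.

If the tether is strongly and specifically labeled, you have evidence of proximity in living cells. If the adaptor fusion also stays faint despite good expression, it is probably a poor substrate, which would explain your first list. If it labels itself well, consider tag position or local abundance in the original experiment. Negative results in both directions leave the question open, and even a positive result does not prove direct binding.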